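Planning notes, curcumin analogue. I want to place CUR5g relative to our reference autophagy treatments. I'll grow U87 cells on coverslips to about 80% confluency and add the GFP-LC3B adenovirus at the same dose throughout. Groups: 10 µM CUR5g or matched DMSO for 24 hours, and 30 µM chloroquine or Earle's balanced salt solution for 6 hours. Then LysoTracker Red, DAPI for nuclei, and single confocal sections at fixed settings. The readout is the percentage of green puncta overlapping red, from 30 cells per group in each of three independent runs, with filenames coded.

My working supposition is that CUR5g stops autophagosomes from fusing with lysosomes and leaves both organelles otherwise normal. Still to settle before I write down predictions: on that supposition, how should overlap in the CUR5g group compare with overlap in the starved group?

Overlap should be lower with CUR5g than with starvation. Starved cells make autophagosomes and deliver them to lysosomes, so some green puncta will coincide with red. If CUR5g blocks fusion, green puncta will accumulate but stay separate from the red ones, leaving mostly chance overlap. Acid quenches GFP after fusion, so the starved value will reflect mainly recent fusion events and may be well short of 100%.

Could overlap also fall because the red signal disappears? LysoTracker needs an acidic lumen, so a compound that neutralised lysosomes could mimic a fusion block. That would require CUR5g to alter the lysosomes themselves, and my supposition is that they remain normal. They should therefore stain as usual, and the prediction is unaffected. The images at fixed settings will show any major loss of red staining anyway.

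The prediction to record is that CUR5g cells will have many green puncta alongside distinct, normally stained red lysosomes, with a smaller percentage of overlap than starved cells across the three runs.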